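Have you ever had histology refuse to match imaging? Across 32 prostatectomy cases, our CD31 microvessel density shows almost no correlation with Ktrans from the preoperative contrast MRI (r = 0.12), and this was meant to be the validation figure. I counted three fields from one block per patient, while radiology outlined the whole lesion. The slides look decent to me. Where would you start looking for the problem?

I'd start with sampling, since three fields can't represent a heterogeneous lesion. Weak correlations are also common because Ktrans reflects flow, permeability and vessel surface area.

- Check location first. Have radiology and pathology match each block to its MRI slice using the urethra and capsule, then extract Ktrans from that region alone.
- Test your counting by scoring fresh fields in ten cases, blinded. If the rankings shuffle, quantify whole tumor sections in QuPath, including vessel area and perimeter.
- Ask radiology to check motion, biopsy hemorrhage and the arterial input function.

If matched regions still disagree, report that, and consider comparing vessel area with plasma volume from an extended Tofts fit. Include the confidence interval, which currently spans roughly -0.24 to 0.45, so a moderate relationship remains possible.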